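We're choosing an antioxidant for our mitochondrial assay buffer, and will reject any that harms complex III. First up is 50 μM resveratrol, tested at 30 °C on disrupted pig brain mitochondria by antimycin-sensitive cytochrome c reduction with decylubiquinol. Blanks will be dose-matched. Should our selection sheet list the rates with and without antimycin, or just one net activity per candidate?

List both. Your verdict rests on a difference, and the additive can react with the substrates used to measure it. Subtraction works only if the background runs equally fast with the enzyme working or blocked, which a competing reaction can upset.

Resveratrol at this dose can raise the antimycin-insensitive rate while the total holds steady, probably through nonspecific electron transfer. Net activity then falls despite matched blanks, and you would reject the candidate for harm you hadn't demonstrated.

Plot the total, insensitive and net rates in the same units, each against its own preparation's vehicle. A falling total over a stable background supports inhibition. A rising background under a steady total suggests interference, which may itself rule out an assay additive, but should be recorded as such. In that case, check oxygen consumption before saying whether the enzyme is harmed.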